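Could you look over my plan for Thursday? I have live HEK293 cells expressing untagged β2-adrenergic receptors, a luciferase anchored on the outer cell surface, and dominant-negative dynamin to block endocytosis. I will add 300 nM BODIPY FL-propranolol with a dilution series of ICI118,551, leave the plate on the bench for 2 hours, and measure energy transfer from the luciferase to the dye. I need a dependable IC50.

Do those 2 hours on ice, then add substrate and read promptly. Your signal reflects surface receptor number as well as occupancy, and dominant-negative dynamin does not stop receptors arriving. At room temperature, low ICI118,551 concentrations raise the signal above tracer alone, making a sigmoid fit unreliable. Extra surface receptor is a plausible but untested explanation. Ice restores a normal curve.

Subtract the tracer-free ratio, normalize to tracer alone, and fit only if the decline is monotonic. Never delete or hide points above 100%. Because cold slows binding, confirm that longer incubation leaves the IC50 unchanged, and report the temperature.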